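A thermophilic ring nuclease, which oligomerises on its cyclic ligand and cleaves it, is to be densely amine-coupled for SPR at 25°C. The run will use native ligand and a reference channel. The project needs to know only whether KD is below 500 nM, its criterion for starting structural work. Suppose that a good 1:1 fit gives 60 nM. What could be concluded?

The fitted off-rate gathers all ligand loss under one name, and so may overstate true dissociation. In much the same way, labelling every non-host sequencing read as bacterial overstates bacterial coverage, because host repeats are among them. On this chip, adjacent protomers probably form active enzyme, and escaping products could make binding appear many times weaker than it is.

For that to mislead the project, however, it would have to move the result across the threshold. Cleavage adds a route of loss, which raises the apparent KD. Removing its contribution would lower a value that is already well under 500 nM. A result above the threshold would have been ambiguous, but this one passes however much cleavage occurred.

The single dense surface is therefore sufficient. Record 60 nM as an apparent KD, conclude that the criterion is met, and begin the structural work.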